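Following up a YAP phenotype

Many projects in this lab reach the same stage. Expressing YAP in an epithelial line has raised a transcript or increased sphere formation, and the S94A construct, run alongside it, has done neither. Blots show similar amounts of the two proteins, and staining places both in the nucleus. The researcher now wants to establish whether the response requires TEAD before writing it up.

1. Make TEAD depletion the deciding experiment. S94A also weakens SRF association and can eliminate responses that removing TEAD enhances.
2. Give vector and wild-type YAP cells either control shRNA or shRNA covering every expressed TEAD, because paralogs can substitute for each other.
3. Verify that CYR61 and ANKRD1 drop, since the test is otherwise uninformative.
4. Divide the YAP-minus-vector difference after depletion by the control difference, checking raw baselines for shifts. In healthy cells, a value near zero supports a TEAD requirement. Around one or higher argues against it, whatever S94A did.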